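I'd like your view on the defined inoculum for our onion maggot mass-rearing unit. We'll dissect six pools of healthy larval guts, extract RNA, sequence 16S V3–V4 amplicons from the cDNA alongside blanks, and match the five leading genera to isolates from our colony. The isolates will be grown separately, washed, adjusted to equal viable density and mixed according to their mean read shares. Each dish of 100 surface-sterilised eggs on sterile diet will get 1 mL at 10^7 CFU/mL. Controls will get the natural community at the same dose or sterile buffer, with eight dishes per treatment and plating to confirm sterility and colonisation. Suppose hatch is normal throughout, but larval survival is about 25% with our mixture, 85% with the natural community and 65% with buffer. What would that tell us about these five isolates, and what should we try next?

Survival of 25% against 65% with buffer would suggest that the mixture does harm, assuming the gap holds across dishes. If it merely lacked a helpful organism, I would expect survival nearer the buffer value. Normal hatch argues against damage from egg sterilisation, washing makes spent medium an unlikely cause, and 85% survival with the natural community shows that this total dose can be tolerated. Clean sterility plates would also make contamination unlikely.

The weak link is the conversion of read shares into cell shares. Amplicons from cDNA reflect ribosomes, and large or rapidly growing cells can contain many times more of these than slow ones. An uncommon but active organism can therefore rank among the leaders, though results differ between labs on how far RNA profiles skew the proportions and whether that harms the host. Equalising the cultures and mixing by read share would then supply far more of its cells than larvae normally meet. On sterile diet, with few competitors, an ordinarily harmless resident could overgrow, spoil the food or infect young larvae. Six pools and clean blanks cannot correct this, because every pool shares the same bias.

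That is a plausible cause, but I would not call it established. A match at genus level could have selected a harmful strain in place of its benign relative, or the five may lack a partner that normally restrains one of them. Plating would show colonisation without settling which explanation holds. I would be confident only that these isolates are harmful together at this ratio and dose, and I would not discard them on that evidence.

Next I would measure their viable abundance in healthy guts by dilution plating and identifying colonies, then remix the same five in those proportions. Compare this with the original mixture, the natural community and buffer, keeping the dose and replication unchanged. As one precaution, include five versions of the original mixture that each omit one isolate while holding the others at their original amounts. Rescue by reweighting would point to the recipe, whereas rescue only by an omission would identify the strain to replace.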